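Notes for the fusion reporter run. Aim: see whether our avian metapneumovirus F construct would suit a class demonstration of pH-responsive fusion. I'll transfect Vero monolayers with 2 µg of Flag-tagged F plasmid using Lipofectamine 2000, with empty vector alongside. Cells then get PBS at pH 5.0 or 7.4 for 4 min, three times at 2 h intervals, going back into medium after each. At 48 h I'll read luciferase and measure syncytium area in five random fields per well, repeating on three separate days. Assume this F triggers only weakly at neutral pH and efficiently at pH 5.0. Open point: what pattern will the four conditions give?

F at pH 5.0 should give much the highest luciferase signal and the largest syncytia. F at pH 7.4 should give a few small syncytia and a signal modestly above background. Both empty-vector conditions should stay at background.

Acid triggers surface F to refold and merge neighbouring membranes, and each pulse catches newly delivered protein. Vero cells lacking F should not fuse after such brief exposures.

Could acid instead raise the amount of surface F? Both sets receive the same transfection, and twelve minutes of acid in total, with recovery in medium, is very unlikely to change abundance enough to mimic efficient triggering. The construct should suit the class demonstration well.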